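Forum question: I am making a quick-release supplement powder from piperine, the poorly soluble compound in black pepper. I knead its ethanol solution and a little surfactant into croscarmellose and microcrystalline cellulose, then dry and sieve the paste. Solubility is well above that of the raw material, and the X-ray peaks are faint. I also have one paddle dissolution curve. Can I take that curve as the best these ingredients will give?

Best answer: You could be underrating them, since high solubility and low crystallinity do not guarantee fast release. Drying the solution with microcrystalline cellulose can slow release or speed it up. Knead your solution into croscarmellose alone, dry it, sieve it, and only then blend in the cellulose. Compare its early dissolution with your current powder, matching composition and sieve fraction, and with a plain dry blend. This order can roughly double early ezetimibe release, but findings on cellulose vary between labs, so let your three curves decide for piperine.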